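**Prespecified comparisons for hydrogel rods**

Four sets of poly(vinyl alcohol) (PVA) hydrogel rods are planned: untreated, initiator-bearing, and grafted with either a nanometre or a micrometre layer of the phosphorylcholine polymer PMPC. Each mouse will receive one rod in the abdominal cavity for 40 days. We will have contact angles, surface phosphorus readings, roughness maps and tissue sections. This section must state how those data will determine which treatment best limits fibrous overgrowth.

Decide by the capsules found at day 40, with untreated rods as the standard to beat and the nanometre layer as the lead candidate. For each set, divide the number of encapsulated rods by the number examined, and report capsule thickness per mouse from coded sections. Use the initiator-bearing set to separate the polymer's effect from that of the anchoring chemistry.

Give wettability no weight. Perfectly wetting, micrometre-thick PMPC makes capsules on PVA in the mouse abdomen several times thicker than no coating does, whereas nanometre PMPC keeps that gel unencapsulated at 40 days with little shift in contact angle. Ranking by angle would put the worst rod first.

Prepare the nanometre set with one mole of free initiator, 2-hydroxyethyl 2-bromoisobutyrate, per ten of monomer (50 mM and 500 mM). Admit batches on their phosphorus signal, even if the angle looks unchanged. Report roughness descriptively, since it has no validated cutoff and smooth, untreated PVA usually becomes encapsulated too. Advance a treatment only if its capsules are rarer and thinner than those on untreated rods.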